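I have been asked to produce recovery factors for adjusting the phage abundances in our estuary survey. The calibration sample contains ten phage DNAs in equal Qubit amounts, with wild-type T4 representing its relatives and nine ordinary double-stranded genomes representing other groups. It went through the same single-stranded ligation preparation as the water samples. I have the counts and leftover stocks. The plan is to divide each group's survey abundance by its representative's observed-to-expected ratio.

I should correct the calibration sample's expected shares before deriving any factors. Qubit apparently registers only a third of T4's glucosylated, hydroxymethylated DNA, and ligation retains it fairly well, unlike multiple displacement amplification, which loses nearly all of it. Weighting T4 by 3 and the rest by 1 gives expectations of 3/12, or 25%, and 1/12 each. Using 10% would mistake extra input for over-recovery and wrongly shrink the estuary's T4 relatives. Since 3 rests on little evidence, I'll replace it with clean T4's absorbance-to-Qubit ratio divided by the other stocks' typical ratio.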